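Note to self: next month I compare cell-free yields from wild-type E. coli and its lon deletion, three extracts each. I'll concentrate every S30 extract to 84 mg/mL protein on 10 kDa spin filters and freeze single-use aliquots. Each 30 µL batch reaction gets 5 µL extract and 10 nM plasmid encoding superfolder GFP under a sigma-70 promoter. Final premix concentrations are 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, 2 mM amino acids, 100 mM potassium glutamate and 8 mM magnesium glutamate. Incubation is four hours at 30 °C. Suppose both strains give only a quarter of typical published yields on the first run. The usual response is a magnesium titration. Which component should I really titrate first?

A shortfall shared by both strains points to the common recipe or preparation, and says little about Lon. The concentrated extract might seem excessive, but 5 µL of 84 mg/mL stock in 30 µL gives 14 mg/mL, an ordinary working level. A 10 kDa membrane retains ribosomes, translation factors and most tRNA, while free salts pass through without being concentrated, so filtration should not create a salt overload.

The template could be limiting because a sigma-70 promoter relies on endogenous polymerase, but 10 nM plasmid is a normal dose for that arrangement. The amino acids and nucleotides are also at conventional levels, and superfolder GFP matures comfortably within four hours. Potassium glutamate at 100 mM is reasonable, and its optimum is usually broad, making it a weaker candidate for a fourfold loss.

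Creatine phosphate deserves more thought, since 80 mM brings a substantial ionic load and releases phosphate as it is consumed. However, that concentration is within the usual range for batch reactions, kinase is supplied, and lowering it sacrifices energy. Much of its potential harm also comes from binding magnesium, directly or through the released phosphate.

That leads back to the magnesium balance. The nucleotides total about 3.3 mM and bind magnesium roughly one for one, before creatine phosphate takes its share of the 8 mM supplied. Assuming a typical S30 buffer containing 14 mM magnesium, the small extract volume adds only about 2.3 mM. Free magnesium could therefore be low, and translation has a narrow enough optimum for this to cost most of the yield.

Magnesium glutamate should be titrated first, from 6 to 20 mM in 2 mM steps, using extract from each strain. Confidence is fairly high that this is the best first experiment, with the optimum probably above 8 mM, though it may not recover the entire shortfall.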